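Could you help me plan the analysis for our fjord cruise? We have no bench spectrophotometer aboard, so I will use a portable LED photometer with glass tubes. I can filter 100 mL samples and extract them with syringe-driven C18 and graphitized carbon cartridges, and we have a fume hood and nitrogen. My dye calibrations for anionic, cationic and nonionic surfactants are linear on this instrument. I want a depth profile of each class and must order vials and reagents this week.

Order two collection vials and six assays' worth of reagents per sample, plus extras for controls. Combining the eluates would halve the color work, but it could give you a false profile on any photometer.

The reason is that anionics come off mainly from C18 and cationics mainly from carbon, with nonionics in both. Mixed together, anionics can conceal most or all of the cationics, so a change in anionics with depth could look like a change in cationics. Cationics also raise cobalt thiocyanate readings, roughly tripling apparent nonionics when in severalfold excess. Single-standard calibrations reveal neither problem.

Here is the routine for each depth.

1. Push the filtered sample through C18 into a clean vessel, and then push that liquid through carbon.
2. Rinse the surfactants from each cartridge into its own labeled vial with 8 mL of acetonitrile.
3. Evaporate with nitrogen and dissolve each residue in an accurately known volume of ultrapure water, around 4 mL.
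4. Test both vials for every class, since some material lands on the other sorbent. Allow 1.1 mL each for the two ionic assays and 1.5 mL for nonionics, adjusted to suit your tubes and standards.
5. Subtract the matching cartridge's procedural blank from each absorbance, divide by the calibration slope, and multiply by any extra dilution relative to the standards.
6. Multiply each concentration by its extract volume, add the two amounts for that class, and divide by your 100 mL, keeping units consistent.

Prepare duplicate extracts and add cationic standard to them. If little of it shows up, masking probably persists. Where a vial holds about as much cationic as nonionic material, mark the nonionic value as possibly high.

Before sailing, measure full-procedure recoveries with a mixed standard in salt water. Expect low cationic recovery, and report your own values, because experience with these sorbents covers few compounds and small volumes. Check for breakthrough if you scale up.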